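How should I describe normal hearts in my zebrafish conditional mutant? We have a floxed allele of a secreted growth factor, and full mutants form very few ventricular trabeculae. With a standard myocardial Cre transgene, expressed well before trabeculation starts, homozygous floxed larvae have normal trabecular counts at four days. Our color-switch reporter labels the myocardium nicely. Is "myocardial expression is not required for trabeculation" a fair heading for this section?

That heading could dismiss the very tissue that supplies the signal. Your larvae would also look normal if some cardiomyocytes kept the gene and secreted enough for the rest. Neither early Cre expression nor switching at a separate reporter locus excludes this.

Sort cardiomyocytes as trabeculation begins and measure the deleted fraction of alleles, p. The share of null cells lies between max(0, 2p − 1) and p, so deleting three quarters of alleles leaves a quarter to a half of cells with a functional copy. If deletion is partial, consider flox/null fish.

Also try an independent myocardial driver alongside Cre-only siblings. A line that starts later can reveal what the standard one missed, provided you score trabeculae formed after it acts. If the lines disagree, compare how completely and where each deletes.

For now, use "No trabeculation defect was detected in Cre-positive flox/flox larvae at four days," adding that a myocardial requirement remains open. The evidence is mixed and may not carry over to fish, so check it with those sorted cells.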